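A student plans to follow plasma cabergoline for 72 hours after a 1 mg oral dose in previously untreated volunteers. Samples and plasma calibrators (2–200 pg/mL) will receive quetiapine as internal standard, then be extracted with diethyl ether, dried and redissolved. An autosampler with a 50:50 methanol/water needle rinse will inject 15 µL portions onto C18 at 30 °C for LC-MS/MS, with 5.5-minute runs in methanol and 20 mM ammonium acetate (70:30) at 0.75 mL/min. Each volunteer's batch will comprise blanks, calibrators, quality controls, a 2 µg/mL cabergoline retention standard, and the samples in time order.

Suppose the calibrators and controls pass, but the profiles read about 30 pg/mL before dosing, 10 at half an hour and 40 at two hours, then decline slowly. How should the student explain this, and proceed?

I can't explain 30 pg/mL before dosing as real cabergoline in untreated volunteers, so I'll work backwards to what the controls missed. The blanks, calibrators and QCs all run before the retention standard, and the predose sample comes immediately after it. Nothing checks the injector at that point.

That standard is 2 µg/mL, or 10,000 times the top calibrator. Carrying over just 0.0015% would correspond to 30 pg/mL, or somewhat more carryover would be needed if extraction concentrates the samples. That is very plausible for a lipophilic base with a plain methanol/water rinse. The shape fits too: residue is greatest in the first injection, fades in the second, and is then overtaken by absorbed drug.

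Could it be a plasma interference instead? I would expect that to persist across a volunteer's samples, yet the half-hour reading falls to 10. It also would not explain the same early dip in different people as neatly as injection order does.

I would attribute the predose peak to carryover, treat the half-hour value as possibly inflated, and regard the two-hour value and decline as probably mostly real. The student should confirm this by injecting the standard followed by several blanks, looking for diminishing peaks. The standard should then be removed or diluted into the calibration range, the injector cleaned, and a stronger, acidified organic rinse used. Once blanks after the highest standard show under 20% of the 2 pg/mL response, the affected batches should be reanalysed, without subtracting the predose value or excluding volunteers.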